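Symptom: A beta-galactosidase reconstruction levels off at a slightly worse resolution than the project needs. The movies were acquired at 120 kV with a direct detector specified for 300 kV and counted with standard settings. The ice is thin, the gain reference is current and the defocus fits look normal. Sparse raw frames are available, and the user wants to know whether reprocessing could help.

Possible cause: Centroid counting misplaces electrons that light up many pixels. The peak appears to stay near the impact, while dim charge, attributed to backscattering, shifts the centroid.

Remedy: Threshold the gain-corrected frames and identify connected events. Retain sub-pixel centroids below five pixels. At five or more, divide one count equally among all the event's pixels, which keeps uncertain positions from adding sharp noise. If only coordinates can be saved, the brightest pixel is the next best choice for large events. Avoid the unweighted geometric centre, which is worse even than the centroid.

Verification: With all events and unchanged alignments, calculate the half-map Fourier shell correlation (FSC) for both versions. Convert each to a signal-to-noise ratio using 2FSC/(1 − FSC), and plot new over old. Look for a gain of roughly a fifth at half Nyquist, then restart from motion correction.

Limits: This behaviour is established for only one detector model, so repeat the check with neighbouring cutoffs. Recounting cannot remove chromatic aberration.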